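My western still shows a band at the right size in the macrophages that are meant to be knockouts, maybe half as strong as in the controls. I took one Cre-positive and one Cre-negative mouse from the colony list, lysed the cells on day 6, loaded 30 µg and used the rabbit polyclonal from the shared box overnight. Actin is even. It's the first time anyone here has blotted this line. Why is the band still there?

My best bet is incomplete deletion, which is common with macrophage Cre lines, but one blot with an untested antibody can't establish that. I'd consider these causes, in order:

- Some cells may have escaped Cre. Run qPCR for the floxed exon on macrophage DNA against the control. If about half remains, check purity with F4/80 and try day 8 or 9, as LysM-Cre deletion, for example, builds with maturation.
- The mouse may be flox/+, which would neatly give half the signal. Regenotype both animals for Cre and the floxed, wild-type and deleted alleles.
- The polyclonal may recognise another protein of similar size. Try a knockout-validated antibody, ideally with a known null lysate. Check the epitope too, since a small in-frame deletion can leave a nearly full-size product.
- The protein may be long-lived. If the DNA and mRNA are gone, a later harvest should weaken the band.

Do the genotyping first, then the qPCR, using leftover cells or tissue if you have any. Efficient deletion points to the antibody or protein persistence.

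Next time, use two or three confirmed pairs and load 100, 50 and 25% control lysate to calibrate the band, since actin often saturates at 30 µg. If deletion stays poor, consider flox/null mice or another driver, unless low yields suggest the knockouts are dying.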